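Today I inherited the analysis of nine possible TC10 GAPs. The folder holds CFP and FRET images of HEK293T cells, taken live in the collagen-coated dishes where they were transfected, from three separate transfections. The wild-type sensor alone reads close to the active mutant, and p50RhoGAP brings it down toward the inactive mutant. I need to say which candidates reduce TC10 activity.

Was there room for the signal to fall? I would doubt it if the cells had been trypsinized, since that alone can put the TC10 sensor at baseline and conceal a GAP. These cells were imaged where they grew, however, and the controls show a high starting signal that a known GAP can lower. The ordinary analysis applies. I will subtract background, divide FRET by CFP, and compare each candidate with sensor alone, treating each transfection as one replicate. Candidates that consistently lower the ratio go on the hit list.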